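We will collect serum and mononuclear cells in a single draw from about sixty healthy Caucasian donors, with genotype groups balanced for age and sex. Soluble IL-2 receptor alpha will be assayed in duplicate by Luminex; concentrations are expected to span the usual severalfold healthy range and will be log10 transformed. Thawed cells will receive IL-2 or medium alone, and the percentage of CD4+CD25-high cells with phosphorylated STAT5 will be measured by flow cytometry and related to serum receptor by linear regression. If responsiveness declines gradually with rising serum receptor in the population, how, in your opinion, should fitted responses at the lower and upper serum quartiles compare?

Let's follow the two measurements from the draw. The soluble receptor stays in the serum, is captured on beads and becomes a concentration, which we log transform. The cells are separated, frozen, thawed and washed, leaving that serum behind, so we are measuring their own responsiveness. Some die along the way, and some lose CD25 and leave our gate. To reverse the trend, those losses would have to track serum receptor and selectively remove responders from low-serum donors or nonresponders from high-serum donors. With common handling, we would mostly expect added scatter.

Next, IL-2 binding becomes phosphorylated STAT5, which we reduce to a percentage of positive cells. That discards signal strength per cell, so a saturating dose could compress donor differences. It would flatten the slope without reversing it, and erasing it would require nearly everyone to sit at the ceiling. Nothing given suggests that, and we are assuming a gradual decline in responsiveness.

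Finally, both numbers enter the regression, where we might worry that a few extreme donors steer the line. They would need to lie far from the rest in serum receptor and also have unusual responses. But a severalfold range spans only roughly 0.5 to 0.8 log units, shared among about sixty people, with duplicates guarding against stray readings. Donors at the ends may shift the slope somewhat, but are unlikely to dominate, and under our premise the trend runs through the middle donors too.

So we should expect a negative slope, with a higher fitted pSTAT5-positive percentage at the lower serum quartile than at the upper. The gap equals the slope's magnitude times log10 of the ratio between those quartiles. If that ratio is roughly 1.5, the gap is about 0.18 times the decline per tenfold rise, so it will probably be modest and need not reach significance.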